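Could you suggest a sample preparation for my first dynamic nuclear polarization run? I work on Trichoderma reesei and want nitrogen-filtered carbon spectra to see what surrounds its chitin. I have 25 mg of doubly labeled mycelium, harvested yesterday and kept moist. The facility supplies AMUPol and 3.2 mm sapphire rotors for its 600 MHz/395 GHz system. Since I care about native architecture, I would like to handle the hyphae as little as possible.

Please plan on grinding them in the radical solution. Gentle mixing can leave you with no enhancement at all, and waiting longer will not rescue it. The radical seems to need mechanical help to reach the wall polymers, and that has to come first.

Wash the mycelium thoroughly, since fresh cells might reduce the radical. Make up 10 mM AMUPol that day in d8-glycerol/D2O/H2O, 60:30:10 by volume. Work 50 µL into about 5 mg of mycelium in a chilled mortar, grinding for a full 10–15 minutes. Load about 3 mg of the wet paste and cool to around 100 K.

Next, collect carbon cross-polarization spectra that differ only in whether the microwaves are on. At 99–105 ppm, an on/off ratio around 30 and a buildup time of 3–5 seconds mean you can proceed. Regrind if the wall lags behind the solvent. If neither is enhanced, have the radical and microwaves checked.

These numbers have little backing across species, so yours may differ. To address your concern about architecture, compare conventional spectra before and after grinding.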